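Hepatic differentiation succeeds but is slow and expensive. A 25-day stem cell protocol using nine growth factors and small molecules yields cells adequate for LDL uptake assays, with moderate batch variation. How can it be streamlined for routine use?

I'd start by banking cells partway through and shortening the final maturation. Make a large batch of hepatic progenitors, usually around days 8 to 12, and freeze assay-sized vials in 10% DMSO. Thaw at high density with 10 µM Y-27632 for the first day. Once a test vial passes, each experiment takes about two weeks and starts from the same material, which should also reduce variation.

Next, measure LDL uptake on days 16, 19, 22 and 25 of one run. LDL receptor function appears well before mature drug metabolism, so the last week may add little that you need.

Then omit each factor in turn in multiwell plates, starting with the most expensive proteins. HGF, late FGFs and oncostatin M are worth testing for omission or half dosing. If you use Wnt3a, replace it with about 3 µM CHIR99021 for the first 24 hours. Keep activin A initially, because poor endoderm compromises everything afterward, and abandon runs below roughly 80% SOX17 or CXCR4 positivity. Confirm your omissions together, since two individually dispensable factors may be covering for each other.

Judge each version by specific uptake. Incubate overnight in lipoprotein-deficient medium, add 5 to 10 µg/mL fluorescent LDL for three to four hours, and require competition by excess unlabeled LDL and an increase after statin treatment. Check HNF4A and albumin too, because other cell types also take up LDL. Switch once three independent batches match the original protocol.

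If cost still dominates, a published small-molecule route using CHIR99021, DMSO, then dihexa and dexamethasone is cheaper, but needs tuning for each line. Transcription factor programming only repays its setup at sustained high throughput. Where donor genotype is unimportant, screen in HepG2 and save the differentiated cells for confirmation.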